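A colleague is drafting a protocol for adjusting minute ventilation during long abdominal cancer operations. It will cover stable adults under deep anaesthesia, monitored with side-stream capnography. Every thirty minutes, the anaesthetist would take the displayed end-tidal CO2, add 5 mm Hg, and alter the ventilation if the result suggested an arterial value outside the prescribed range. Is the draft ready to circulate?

Replace the added 5 first. The shortfall differs between patients and widens as arterial PCO2 rises. Where the circulation tolerates apnoea, specify 10 breaths per minute at an inspiratory-to-expiratory ratio of 1:2, a 10-second end-inspiratory hold, and a reading at the end of the next 4-second exhalation, then a return to previous settings. This eliminates the average underestimate, landing about 1–2 mm Hg high, without proving that dead space has disappeared. Circulate the draft with that change, and require a blood gas for instability, obstructive disease, other patient groups, or any adjustment that an 8 mm Hg error would reverse.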